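An electrophysiologist would naturally assume that a hormone which leaves channel activity unchanged does not regulate that channel. Yet calcium-activated potassium channels in resting muscle are almost silent, and inhibition can become visible only with calcium held high. A negative result may describe the test background more than the candidate.

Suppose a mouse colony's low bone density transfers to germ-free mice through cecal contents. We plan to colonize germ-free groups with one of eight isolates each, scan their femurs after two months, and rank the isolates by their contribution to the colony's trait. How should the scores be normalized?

Here too, candidates face a bare background that may not let them act. The parts match as follows:

- The hormone corresponds to an isolate.
- The resting cell corresponds to a germ-free mouse.
- High calcium corresponds to partner bacteria, though their role is only suspected.

Whole contents carry any partners with them. Dividing by their effect could therefore score an important isolate as zero, as could using another vendor's mice.

Change the recipients before doing the arithmetic. Since the partners are unidentified, use affected-colony mice whose trait an antibiotic has abolished, checking that it stays absent throughout the assay. After withdrawal, gavage each isolate daily for eight days. Give saline to untreated and antibiotic-only mice from the same colony, and rank by the fraction restored: (isolate − antibiotic-only) / (untreated − antibiotic-only).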